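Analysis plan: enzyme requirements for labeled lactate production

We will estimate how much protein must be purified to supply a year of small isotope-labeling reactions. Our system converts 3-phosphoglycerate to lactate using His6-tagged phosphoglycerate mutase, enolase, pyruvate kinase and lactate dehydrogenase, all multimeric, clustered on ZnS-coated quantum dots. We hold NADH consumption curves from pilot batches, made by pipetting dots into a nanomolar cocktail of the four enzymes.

The estimate will wait until assembly is optimized, because premixed batches may overstate our protein needs. Binding is rapid and tight, so addition order probably sets which enzymes sit together. We expect pathway order to exceed premixing and reverse order to fall below it. Evidence across laboratories is inconsistent, so we will compare four preparations:

- Sequential batches will start with dots and receive mutase, enolase, kinase and dehydrogenase, gently mixed in 10 minutes apart.
- Stepwise batches will follow that order with a fresh quarter of the dots before each enzyme and 10 minutes between additions, which may add further flux.
- Premixed batches will follow the pilot recipe.
- Free-enzyme controls will contain no dots.

Enzyme concentrations and final incubation will match. The primary outcome will be the linear rate in unshaken triplicates. For the fastest preparation, we will titrate dots and choose enzyme ratios by simulation from on-particle kinetics.

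Each enzyme's requirement will equal annual lactate demand divided by lactate obtained per milligram of that enzyme. We will measure this yield at production concentration and duration, since channeling mainly helps dilute enzymes at early times.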